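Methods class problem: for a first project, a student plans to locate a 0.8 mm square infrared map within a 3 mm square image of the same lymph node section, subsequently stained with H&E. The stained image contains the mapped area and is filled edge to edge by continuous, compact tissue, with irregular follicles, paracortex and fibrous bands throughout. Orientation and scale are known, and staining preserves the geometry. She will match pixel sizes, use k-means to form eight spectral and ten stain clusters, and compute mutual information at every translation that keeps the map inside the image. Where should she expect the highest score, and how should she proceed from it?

We start with what the score rewards. Mutual information is the entropy of the stain labels in a window minus the uncertainty left once we know the spectral labels. At the true position, follicles, paracortex and fibrous bands coincide in both images, and their differences in nucleic acid, protein and collagen content affect both the spectra and the staining. One set of labels should therefore predict the other well. Having eight clusters against ten does no harm, since we need no one-to-one pairing.

Could a wrong window win for another reason? Shrinking overlap can inflate the score, but every translation here uses the whole map. If we suppose pixels of about 10 µm, we have 6,400 pairs for a table of 80 cells. Neighboring pixels are correlated, so chance scores will be higher than that count suggests, but this raises the baseline similarly across the search.

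Windows can also differ in entropy. If the true one lay in nearly uniform tissue while another straddled tissue and empty slide, the wrong one could score higher through a chance alignment with that strong boundary. Our image, however, is compact tissue from edge to edge, with a mixture of structures throughout. We have no background class, and the true window should be about as varied as its rivals.

That leaves repetition and distortion. One follicle can land on another and give a secondary peak, but a 0.8 mm map spans enough irregular boundaries that a wrong placement is very unlikely to match them all. With orientation and scale known and geometry preserved, a single translation can align all those boundaries at once, and an exhaustive search cannot get trapped at a local maximum.

We therefore expect the highest score at the true location, to within a pixel or so, with little risk of a false winner. She should go ahead as planned, take the maximum as her registration, and view the usual overlay before continuing her analysis.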